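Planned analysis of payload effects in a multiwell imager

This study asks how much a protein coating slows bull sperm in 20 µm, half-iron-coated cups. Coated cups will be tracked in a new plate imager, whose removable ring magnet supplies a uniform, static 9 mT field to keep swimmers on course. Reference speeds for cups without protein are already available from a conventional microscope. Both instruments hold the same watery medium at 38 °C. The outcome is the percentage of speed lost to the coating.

We will first remeasure the reference cups inside the 9 mT imager, then calculate loss as 100 × (1 − coated speed / reference speed). The old references are unsuitable because a steering field alone can raise speed roughly 1.6-fold, enough to hide a substantial coating penalty. Beat frequency stays the same, so matching frequencies would not establish comparability. The flagellum probably changes its waveform when head yaw is constrained, an effect that can rival drag. Since its size is uncertain, we will also track both groups with the magnet removed.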